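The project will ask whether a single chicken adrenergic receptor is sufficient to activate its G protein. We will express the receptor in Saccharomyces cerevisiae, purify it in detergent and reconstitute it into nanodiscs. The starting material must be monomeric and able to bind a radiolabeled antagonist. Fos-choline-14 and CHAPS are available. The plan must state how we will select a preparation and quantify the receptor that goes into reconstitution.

Most laboratories would begin with a single detergent and, if it gave inactive protein, blend in a large amount of a milder one. For human melatonin receptor MT1 from Pichia, both moves fail. Fos-choline-14 alone yields monomers without binding activity, and a CHAPS-rich blend yields oligomers or aggregates. Active monomers are obtained when only 0.1% CHAPS accompanies the Fos-choline-14. Should that benefit arise from sparing lipids that the protein needs, it could extend to our receptor. We will give this mixture priority and test it before committing to it.

Preparation. A single membrane batch will be adjusted to 2 mg/mL membrane protein and split three ways at pilot scale. The priority sample will be extracted with 0.25% Fos-choline-14 and 0.1% CHAPS, then taken through affinity and size-exclusion chromatography in 0.1% of each. A second sample will have the same Fos-choline-14 concentrations without CHAPS. A third will have them with 1% CHAPS for extraction and 0.5% for chromatography. Each buffer will carry cholesteryl hemisuccinate at approximately one tenth of its detergent weight.

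Measurement. We will record each size-exclusion profile and determine specific antagonist binding in the monomer fractions. Binding in larger species will not count toward yield, as oligomers would defeat the purpose of the project. Any electron micrographs will be assessed for particle diameter as well as uniformity.

Quantification. Active monomer will be calculated as the concentration of binding sites multiplied by the pooled monomer volume. Total protein can greatly overstate this amount, since only about one MT1 molecule in ten binds in a filtration assay.

Decision. Any refinement will start with Fos-choline-14 held fixed while we seek the lowest CHAPS concentration that maintains binding. An absence of active monomer in all three samples will trigger a wider detergent screen. Otherwise, the condition giving the greatest amount will be scaled up for the nanodiscs.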